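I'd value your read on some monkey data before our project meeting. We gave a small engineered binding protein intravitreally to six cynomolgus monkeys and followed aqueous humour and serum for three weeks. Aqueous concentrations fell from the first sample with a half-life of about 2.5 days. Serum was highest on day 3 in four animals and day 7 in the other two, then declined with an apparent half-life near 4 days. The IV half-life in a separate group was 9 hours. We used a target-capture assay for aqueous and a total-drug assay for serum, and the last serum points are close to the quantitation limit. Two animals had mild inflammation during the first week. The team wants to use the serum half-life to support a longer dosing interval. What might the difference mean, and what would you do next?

I wouldn't lengthen the interval on these data. With a 9 hour IV half-life, serum tracks arrival in blood, which can lag loss from the vitreous, so 2.5 days is the safer estimate. I'd check these explanations in order:

1. The serum slope may be unreliable, given late peaks and a tail near the quantitation limit. Refit each animal over matching windows, with and without borderline points and the inflamed animals.
2. Slow transit to blood could delay the peak and flatten the decline without extending action. Direct transfer predicts a peak near day 1, earlier than yours. Some proteins show little delay, so fit serum with and without a transit compartment, fixing the ocular and IV rates.
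3. The assays may measure different things. Total drug can include longer-lived complexes or inactive protein, so run both assays on both matrices and test for anti-drug antibodies.
4. A slower ocular tissue depot is possible. If the gap persists, measure active drug in vitreous and retina.

For the meeting, propose an interval based on how long active ocular drug stays above the effective concentration.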